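To find where a gene acts on lifespan, worm researchers silence it in one tissue at a time. I read that rab-3, a promoter chosen to confine silencing to neurons, can also become active in the intestine of ageing adults. A supposedly neuronal effect may therefore belong partly to the gut.

Fly researchers have similar trouble when they use drivers listed as salivary-gland-specific to express a cell-death gene. All the larvae can die, making the glands look indispensable, probably because the drivers also work in vital organs. Both tools seem to carry a name that describes only part of their reach.

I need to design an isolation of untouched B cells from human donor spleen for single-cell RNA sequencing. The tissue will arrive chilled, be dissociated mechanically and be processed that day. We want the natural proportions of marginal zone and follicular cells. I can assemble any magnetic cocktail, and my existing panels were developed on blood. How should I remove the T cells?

I'll be discarding cells on the strength of markers checked in another tissue. Spleen may hold populations that my blood panels never met, much as young worms don't reveal what old ones express. If a depletion antibody binds a B-cell subset, it will act like the overreaching fly driver, and I'll report that subset as scarcer than it is.

CD4 is the one I'd question first. In rats, though not mice, most splenic marginal zone B cells carry it, nearly half at T-cell levels. Anti-CD4 should remove many of those while leaving follicular cells. That doesn't establish anything about humans, but it justifies a check.

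I'll use CD3 and leave CD4 out. First I'll test every cocktail antibody on unseparated spleen, gating the two subsets with human-validated markers, and drop any that stains either. Then I'll divide output by input counts for each subset, which should give similar recoveries.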